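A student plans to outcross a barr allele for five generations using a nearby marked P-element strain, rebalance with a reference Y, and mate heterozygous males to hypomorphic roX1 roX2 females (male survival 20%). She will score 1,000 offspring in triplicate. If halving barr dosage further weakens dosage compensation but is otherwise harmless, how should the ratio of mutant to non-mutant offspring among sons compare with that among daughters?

Every son receives his mother's roX1 roX2 X chromosome, so his dosage compensation is already marginal. Every daughter receives a normal X from her father and does not need to upregulate X-linked genes anyway. In both sexes, half the zygotes inherit the barr allele, so the daughters show what ratio to expect from transmission and general viability alone.

Could something else in the mutant stock alter survival in such sensitised males? Five generations of outcrossing will replace most of the original background, leaving mainly the region close to barr, so a modifier would have to be both tightly linked and active on this phenotype. That is unlikely. The Y chromosome can influence roX1 roX2 survival, but mutant and non-mutant brothers share the same reference Y, as well as the same mothers and culture conditions.

Halving barr dosage should therefore kill additional sons while sparing daughters. As a rough illustration, if it lowered male survival from 20% to 10%, then 1,000 adults would include about 435 daughters of each class, 87 non-mutant sons and 43 mutant sons. Three replicates would readily resolve a deficit of that size, although the actual size depends on how strong the interaction is.

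**The ratio of mutant to non-mutant offspring should be lower among sons than among daughters: below 1:1 in sons and close to 1:1 in daughters.**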